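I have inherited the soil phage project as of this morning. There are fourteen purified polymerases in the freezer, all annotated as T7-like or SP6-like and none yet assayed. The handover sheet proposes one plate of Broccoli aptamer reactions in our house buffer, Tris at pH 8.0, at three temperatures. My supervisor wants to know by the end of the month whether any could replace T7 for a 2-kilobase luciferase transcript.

The sheet spends all its wells on temperature, and I would rather spend them on pH. Family resemblance doesn't guarantee T7's preferences. If one of these has a narrow optimum around 6.5, I might see only a half to a sixth of its output and throw it away. Even 7.0 could look unpromising. So 6.5 goes on plate one, before I cut anything.

First I need sound templates. I'll align the motifs ahead of several genes in each genome and use their consensus. Copying a set length before the capsid gene could clip the promoter.

Plate one will hold every enzyme, T7 included, at 6.5 and 7.5, plus 6.0 and 8.0 if protein allows. I'll incubate at 37 °C and add cooler reactions only for phages from cold sites.

I can't just acidify our Tris, which barely buffers down there. I'll make 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0, and check the warm mixes after adding NTPs and magnesium. Running HEPES beside Tris at 7.5 will give me a check on buffer identity.

Anything faint but alive gets a series from 6 to 9 in steps of 0.5, extended if the maximum falls at either end. Promoter variants, temperature and magnesium can wait until after that.

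Broccoli's brightness depends on pH, so I'll dilute the finished reactions into one neutral dye buffer. My score will be the candidate's best blank-subtracted reading divided by T7's best.

A bright aptamer won't prove that an enzyme can finish 2 kilobases. For the leaders, I'll multiply purified luciferase RNA mass by the intact fraction on a denaturing gel. If it is going into cells, I'll also compare double-stranded RNA against T7 at the same pH.

Acidic peaks are sparsely documented, so I may find none. I should also ask whether our production pH is locked, because then I would rank at that value.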